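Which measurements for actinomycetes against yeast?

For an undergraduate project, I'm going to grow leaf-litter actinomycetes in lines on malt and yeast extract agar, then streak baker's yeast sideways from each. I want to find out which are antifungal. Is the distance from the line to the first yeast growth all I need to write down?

Record the rest of the streak too. On ISP7 agar, Klebsiella pneumoniae grows next to some cave Streptomyces yet is partly or fully inhibited farther away, so distance to first growth misses their activity. Whether yeast behaves that way on your medium is an open question, but looking is cheap. Run an inactive isolate on the same agar with the same yeast suspension, and compare the streaks from end to end. Note the limits of every bare or weakened stretch, and list isolates with distant inhibition among your antifungal hits.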